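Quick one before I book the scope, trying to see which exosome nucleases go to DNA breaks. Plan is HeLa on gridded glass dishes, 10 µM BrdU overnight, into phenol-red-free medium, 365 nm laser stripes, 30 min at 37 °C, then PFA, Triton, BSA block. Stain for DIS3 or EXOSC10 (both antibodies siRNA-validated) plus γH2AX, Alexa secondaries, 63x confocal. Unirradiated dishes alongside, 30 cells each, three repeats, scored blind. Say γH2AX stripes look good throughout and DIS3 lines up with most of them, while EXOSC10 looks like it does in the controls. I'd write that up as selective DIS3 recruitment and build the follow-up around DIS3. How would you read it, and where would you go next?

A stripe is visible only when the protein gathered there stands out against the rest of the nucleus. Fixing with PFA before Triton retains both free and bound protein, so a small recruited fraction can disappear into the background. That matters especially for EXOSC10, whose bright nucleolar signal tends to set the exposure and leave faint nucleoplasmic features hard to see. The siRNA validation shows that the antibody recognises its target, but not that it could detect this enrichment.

How much EXOSC10 is available to gather there in the first place? DIS3 is already nucleoplasmic, so its stripes are credible, but nucleoli may hold most EXOSC10 away from the damage. Pre-extraction could lower the background and earlier fixation could catch a brief visit, yet neither would supply more protein.

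Whether freeing it helps cannot be worked out from these images. A small amount of experimental evidence on EXOSC10 indicates that inhibiting RNA polymerase I shifts it into the nucleoplasm and makes otherwise obscure stripes prominent, whereas inhibiting polymerase II weakens recruitment.

I would hold off on calling DIS3 selective. Repeat both stains after one hour in 40 nM actinomycin D, low enough to largely spare polymerase II, then irradiate and fix at 30 minutes, with drug-free dishes for comparison. Check nucleolar release and background γH2AX in dishes given only the drug.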